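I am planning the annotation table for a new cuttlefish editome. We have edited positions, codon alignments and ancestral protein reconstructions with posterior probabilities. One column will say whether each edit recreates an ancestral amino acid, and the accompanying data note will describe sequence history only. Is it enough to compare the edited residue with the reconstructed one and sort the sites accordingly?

Yes, that is enough. Sorting by ancestry misleads when restoration is taken to mean mere compensation and those sites are removed from a test of adaptation. That question calls for substitution comparisons, which differ between labs and need checking in one's own alignments. Your column records history and makes no claim about fitness.

Translate each codon with G at the edited position and compare it with the residue at a named ancestral node. Label each recoding site as restoring, not restoring or unresolved, and publish the column with its posterior probabilities.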